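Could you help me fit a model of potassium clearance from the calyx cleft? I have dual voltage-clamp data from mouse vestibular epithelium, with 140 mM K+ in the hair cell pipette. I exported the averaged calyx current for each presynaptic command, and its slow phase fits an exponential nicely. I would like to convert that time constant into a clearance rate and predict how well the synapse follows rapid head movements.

Go back to the original files before fitting. If the hair cell seal gave way, your commands could have delivered K+ directly from the pipette, generating convincing fast and slow currents. Your clearance rate would then describe no working synapse.

First, and most importantly, recover the raw presynaptic trace for every sweep in those averages. Require membrane charging transients during ±10 mV steps near −100 mV, along with voltage-dependent activation and tail currents. Holding voltage over holding current should exceed about 100 MΩ. Remove blocks where the electrode behaves as a plain resistor.

Second, examine the calyx waveform. Real responses from negative holding potentials develop gradually, fall sharply at repolarization, and decay in several phases. Mirror-image jumps suggest ejection.

Third, fit the relaxation following a +10 mV step applied to the calyx. Agreement with your exponential to around 10% is further evidence of artifact, though that tolerance is only a guide.

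Then rebuild the averages and model the surviving data. If the presynaptic channel was never saved, these records cannot support a synaptic clearance rate.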